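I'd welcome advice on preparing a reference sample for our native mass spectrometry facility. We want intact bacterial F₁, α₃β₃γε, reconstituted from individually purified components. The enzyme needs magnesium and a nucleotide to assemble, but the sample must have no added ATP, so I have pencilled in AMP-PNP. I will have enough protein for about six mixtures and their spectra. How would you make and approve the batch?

Make ADP and ATPγS your leading candidates. Both give whole rings in native spectra of Acetobacterium woodii F₁, as ATP does, while AMP-PNP inexplicably gives only α₂β₂γε and smaller species. Experience differs from lab to lab, so check this with your enzyme before scaling up.

Spend five mixtures on ADP, ATPγS, AMP-PNP, no nucleotide and a wild-type ATP control. Try α, β and γε at 3:3:1 for an hour at 4 °C, with nucleotide and MgCl₂ at 2 mM each. Carry those additives into the corresponding measurement buffers and use one gentle instrument setting.

Work out the one-, two- and three-pair masses, allowing for tags, charges and ε loss, and assign the heaviest complex in each mixture. A ringless ATP control means that the preparation or settings need attention. Before declaring any other mixture unable to assemble, try gel filtration on a column that preserves and resolves control rings.

Complete rings won't guarantee normal activity, but for a mass reference, approve whichever ADP or ATPγS batch shows all three pairs.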